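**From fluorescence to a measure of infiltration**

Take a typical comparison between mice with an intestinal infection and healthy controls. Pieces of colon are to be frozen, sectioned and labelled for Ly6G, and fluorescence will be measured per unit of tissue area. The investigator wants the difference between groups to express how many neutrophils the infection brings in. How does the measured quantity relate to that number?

Every labelled cell contributes to the image. After background subtraction, the signal is approximately

S = aN + E,

where N is neutrophil density, a is signal per neutrophil and E is the epithelial contribution. Reading S as infiltration assumes that E is negligible.

Distal colonocytes, however, express Ly6G themselves. In young adult female BALB/c mice, E is large distally even in health, and small or absent proximally. In other mice, allow for the same term.

With a held constant, subtracting controls gives

ΔS = aΔN + ΔE.

Thus a more distal sample raises S even when ΔN is zero. One measurement cannot separate the two unknowns, so N needs an independent marker.

Neutrophil elastase supplies one. Co-stain frozen proximal and distal sections from both groups for elastase and Ly6G, image them confocally, and calculate

N = elastase-positive cells ÷ tissue area.

For each segment, report infiltration as mean N in infected mice minus mean N in healthy mice.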